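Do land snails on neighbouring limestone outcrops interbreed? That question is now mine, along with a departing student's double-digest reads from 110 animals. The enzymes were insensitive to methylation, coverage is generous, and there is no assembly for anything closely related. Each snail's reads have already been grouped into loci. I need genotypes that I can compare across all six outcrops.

Comparisons need shared loci, and generous coverage doesn't guarantee them. A cstacks catalog can quietly omit a large share, particularly from deep libraries. I'd rather treat each snail's consensus sequences as reads and let ustacks cluster them again.

That means one artificial FASTQ, with a fixed high quality score and unique headers identifying the snail. Minimum depth must be one (`-m 1`), as even a lone record is a whole locus. I'll try `-M 2 -N 4` and require 55 different snails per tag.

Leftover allelic copies would make a heterozygote resemble two homozygous loci. I'll blastn the retained tags against themselves and reduce each group with at least 98% identity to one representative. Only then will I map with Bowtie 2 and genotype with GATK, masking calls below roughly eight reads.

These enzymes don't favour low-copy DNA, so I also need a repeat screen. Excess heterozygosity would suggest merged paralogs and call for stricter clustering. Since the limited evidence comes from plants and older releases, I'll build a cstacks catalog too and compare shared tags.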